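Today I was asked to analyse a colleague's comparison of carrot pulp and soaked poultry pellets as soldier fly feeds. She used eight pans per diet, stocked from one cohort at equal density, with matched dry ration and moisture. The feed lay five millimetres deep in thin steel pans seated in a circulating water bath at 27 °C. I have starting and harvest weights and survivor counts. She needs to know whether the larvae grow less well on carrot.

The main thing is to compare weight gain with the pan as the replicate, since larvae sharing a pan are not independent. That gives me eight values for each diet.

Is there anything to stop me reading the difference as a feed effect? With deep crates I would worry about the substrate warming itself. One feed can overheat in the first few days and cool before anyone measures it, which is why such comparisons need core readings from start to finish. But that requires enough bulk to hold the heat in. Here every part of the feed was within five millimetres of steel backed by circulating water. Heat from microbes or larvae would have drained into the bath throughout, so the usual analysis stands.

I will subtract mean starting weight from mean harvest weight for each pan, plot the sixteen gains, and estimate the difference between diets with a 95% confidence interval. Survival goes alongside it. If the carrot pans gained clearly less, I will tell her that carrot pulp was the poorer feed at this ration.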